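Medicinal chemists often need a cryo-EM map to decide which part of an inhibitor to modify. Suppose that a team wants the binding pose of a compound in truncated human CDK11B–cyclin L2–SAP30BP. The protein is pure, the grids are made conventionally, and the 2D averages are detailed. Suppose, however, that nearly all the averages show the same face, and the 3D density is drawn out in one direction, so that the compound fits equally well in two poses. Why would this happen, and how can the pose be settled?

This pattern is preferred orientation, which can be extreme for this complex. Each view contributes one plane of Fourier space. When most particles face the same way, other regions go unmeasured and the density smears. Averages of the common view can still look excellent, and further copies of it do not fill the gaps. Neither pose should be trusted from such a map.

Why the particles align is unknown. One face may adhere to the air–water interface. A published 21-residue "cryo-peptide", used in a workable preparation of this complex, may compete for that surface, but this too is conjecture. The evidence is a brief observation on one complex, and the resulting map quality may owe much to grid selection, particle numbers and processing. The peptide should therefore be tested against a control.

Begin with one protein batch at about 0.4 mg/mL in 40 mM HEPES-KOH pH 7.9, 200 mM KCl and 2 mM MgCl₂. Add the inhibitor on ice, then supplement half of the sample with 200 µM of that exact peptide. In one session, prepare at least two otherwise identical grids per condition, applying 4 µL to plasma-cleaned UltrAuFoil R1.2/1.3 grids at 5 °C and 100% humidity and blotting for 1–2 seconds before plunging.

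The decisive step is to measure coverage before collecting at length. Acquire about 500 movies per grid in similar ice, with live 2D classification and 3D refinement. At matched particle numbers, compare the angular distributions and the directional Fourier shell correlation, which reports resolution along different directions.

Adequate plain grids make the peptide unnecessary. If only the peptide grids are adequate, use them, allowing upwards of ten thousand movies and extra classification for scarce views. If neither is, detergent, a support film, another construct and tilting are equally valid remedies. Assign the pose only once the map is well resolved in all directions, and check whether unexplained density could be peptide before modelling it as inhibitor.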